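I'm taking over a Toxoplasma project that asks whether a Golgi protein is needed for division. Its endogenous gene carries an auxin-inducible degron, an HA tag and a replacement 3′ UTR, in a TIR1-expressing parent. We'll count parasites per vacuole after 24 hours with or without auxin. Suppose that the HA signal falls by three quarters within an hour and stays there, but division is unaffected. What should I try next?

Slow degradation would be the usual suspect, but a drop that is complete in an hour covers nearly the whole assay.

What bothers me more is that my "100%" comes from a rebuilt gene. Whenever the reference has itself been modified, any effect of the modification gets silently counted as normal, and every percentage inherits it.

My reference is the degron line without auxin. If that made four times the usual amount, losing three quarters would land it exactly at wild type. I'd be calling the protein unimportant without ever having made it scarce.

In Plasmodium, inserting an HA-glmS cassette can by itself lift expression two- to threefold, for unknown reasons. The evidence is narrow, and this is another cassette in another parasite, so I can only suspect a shift, in either direction.

My next experiment should therefore bring in the TIR1 parent. I'll grow it beside independent tagged clones, each with and without auxin, in three biological replicates, and count division in all four arms. The parent has no HA, so I'll quantify native peptides by targeted mass spectrometry. Multiplying the untreated tagged-to-parent ratio by the fraction that survives auxin will give me the residual relative to wild type. If that's low, I can report that division tolerates that much depletion, though not that the protein is dispensable. If it's near one, I'll move to stronger depletion or a conditional deletion.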